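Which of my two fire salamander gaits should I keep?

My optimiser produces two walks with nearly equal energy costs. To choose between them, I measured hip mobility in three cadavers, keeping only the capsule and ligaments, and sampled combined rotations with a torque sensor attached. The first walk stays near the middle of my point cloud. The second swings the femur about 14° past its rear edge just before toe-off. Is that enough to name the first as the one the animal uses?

Keep both for now. A fourth salamander would have a one-in-four chance of beating your three-animal maximum even with flawless measurements. Cadaver extension limits can vary by several tens of degrees, and an ordinary living stride can pass the largest by roughly twenty. The latter is a weakly established figure, so don't make it your new cutoff.

Being central earns the first walk nothing. Animals may use just a slice of their passive range, well away from its middle.

To choose, get bone poses from walking salamanders, ideally with two-view X-ray video, and express them in your axes. At matching stages throughout the stride, calculate arccos((trace(AᵀB) − 1)/2), where A is the simulated rotation matrix and B the living one. See which walk follows the animals more closely.

Without such recordings, use that formula to measure the gap to your nearest cadaver pose, and compare it with how much your three hips disagree. Rerun with measured and expanded limits. Unless the second walk collides bones, unseats the femur or lies far outside plausible variation, report that your data cannot separate the two.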